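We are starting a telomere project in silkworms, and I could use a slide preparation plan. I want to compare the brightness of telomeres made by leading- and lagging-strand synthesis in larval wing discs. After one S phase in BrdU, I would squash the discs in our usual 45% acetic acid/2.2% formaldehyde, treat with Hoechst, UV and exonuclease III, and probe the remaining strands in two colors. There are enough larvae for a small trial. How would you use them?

Spend them on choosing the fixative. Yours gives signal without BrdU in fly testis squashes probed for rDNA spacers, going by working experience rather than formal measurement. Whether silkworm telomeres behave likewise is unsettled, so allow that some of your brightness could be unrelated to removal of the new strand.

1. Fix BrdU-free discs in two ways, using your current mixture for half and 13% acetic acid/4% formaldehyde for 4–5 minutes for the rest. The latter gives scorable sister-specific signals in fly testes.
2. Process them beside BrdU-labeled positive controls, with identical digestion, probes and exposures.
3. If both unlabeled sets show signal, repeat without exonuclease III. Look for a source of nicks if that removes it, and for denaturation, residual RNA or nonspecific binding if it doesn't.
4. If both are dark and the labeled discs work, use whichever fixative you prefer.

If silkworms follow flies, expect only the 13% unlabeled slides to be dark, with clear signal on their labeled counterparts. In that case, collect all your telomere intensities with the 13% recipe.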